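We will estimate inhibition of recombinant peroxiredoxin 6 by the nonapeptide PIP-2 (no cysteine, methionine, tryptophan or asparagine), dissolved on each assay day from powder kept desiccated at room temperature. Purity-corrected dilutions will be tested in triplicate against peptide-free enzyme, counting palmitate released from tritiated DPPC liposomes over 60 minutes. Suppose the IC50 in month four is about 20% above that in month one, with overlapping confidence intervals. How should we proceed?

We will treat the two estimates as consistent and continue with the same powder and protocol. A 1.2-fold difference in IC50 is within the ordinary variation of an assay that depends on fresh weighings, serial dilutions and separate liposome preparations, and the overlapping intervals fit that reading.

Degradation during storage would push the IC50 upward, but it would take the loss of roughly a sixth of the active peptide to explain this shift. That is unlikely for a short, desiccated peptide over three further months. Hydrolysis is very slow without water, and the sequence lacks the residues most prone to oxidation and deamidation. Dissolving it on each assay day also avoids ageing in solution. The shift therefore gives no reason to replace the stock or correct the later values.

We will fit each run against its own peptide-free control and combine the log IC50 values from all assay days. Potency will be reported as the geometric mean IC50, with a 95% confidence interval based on the variation between runs.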